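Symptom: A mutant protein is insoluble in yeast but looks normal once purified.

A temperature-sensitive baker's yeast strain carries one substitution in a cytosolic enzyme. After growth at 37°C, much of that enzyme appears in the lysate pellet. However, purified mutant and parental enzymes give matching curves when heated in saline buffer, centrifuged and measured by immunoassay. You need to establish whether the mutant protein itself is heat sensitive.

The usual first response is to purify a fresh batch and heat it for longer. That repeats the same dilute conditions. Yeast cytoplasm holds hundreds of grams of macromolecules per litre, and this crowding can bring out an aggregation defect that saline leaves hidden.

Change the medium, and keep the original as a reference. Set up mutant and parent at 250 μg/ml in buffer and in 30% (w/v) Ficoll 70. Incubate triplicates of all four for two hours at temperatures spanning the transition. Cool them, equalize Ficoll at a low concentration so that aggregates sediment alike, and centrifuge for 20 minutes at 10,000 × g. Scale each supernatant signal to its own 4°C control and find the half-loss temperature, T50.

Compute mutant T50 minus parental T50 for each medium and compare the gaps with confidence intervals. A deficit confined to Ficoll indicates that the buffer result was a false negative. It is not known how commonly this explains the symptom, so check other Ficoll concentrations, dextran and sucrose. If the curves still match, examine folding during synthesis, which this assay cannot assess.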